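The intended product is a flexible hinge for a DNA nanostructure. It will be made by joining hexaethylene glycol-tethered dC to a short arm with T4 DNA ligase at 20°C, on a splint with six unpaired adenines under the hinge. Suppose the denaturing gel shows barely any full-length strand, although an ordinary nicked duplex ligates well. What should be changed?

Suspect the adenine run first. Opposite this tether, six adenines cut product roughly 10- to 40-fold relative to six thymidines, probably by staying stacked and keeping the ends apart. An ordinary nick has no spacer, so that control misses the problem.

Replace the run with two thymidines. Incubate for six hours with ligase slightly above substrate and ATP capped at 33 µM, since standard 1 mM buffer leaves adenylated intermediate. Add a mismatched splint to check specificity. Where the hinge design requires all six positions, make them thymidines and incubate for 20 hours.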